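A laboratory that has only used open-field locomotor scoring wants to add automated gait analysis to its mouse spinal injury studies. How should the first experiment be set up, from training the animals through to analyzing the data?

Run the first experiment as a validation study in your usual injury model, keeping the Basso Mouse Scale (BMS) as the primary outcome. Compare shams of the same strain with mild and moderate contusions, using about 10 to 12 mice per group. Gait analysis needs frequent plantar stepping, roughly BMS 5 or above, so severe injuries yield little. A walkway such as CatWalk is a good default. A treadmill system such as DigiGait is better when speed must be fixed, although some injured mice won't keep up.

Start training two weeks before surgery, with about five short sessions in a dark, quiet room. Put the home cage or a goal box at the far end and reward crossings, since chasing distorts gait. Then record two baselines. Settle the camera height, gain and detection threshold at this stage and keep them fixed.

Test at two, four, six and eight weeks, at the same time of day, with a blinded operator. Weigh each mouse, empty its bladder, dry its belly and clean the glass. Collect three to five uninterrupted runs, each with at least three step cycles. Reasonable starting limits are 0.5 to 5 seconds per crossing and under 60% speed variation, but check in a pilot that injured mice can meet them. Review paw labels by eye, because dragging confuses the software.

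Choose a few measures in advance from the hundreds available. Regularity index, hindlimb stride length, base of support, print area and swing duration make a sensible starting set, but check your baselines to see that they suit your strain. Uninjured A/J mice can already step so irregularly that standard coordination measures miss a mild contusion. In that strain, add time on girdle support (both forepaws or both hindpaws alone) and, secondarily, on all four paws. These may still show how weight shifts after injury, though you will need to confirm that against your shams.

Average runs within each session, and average left and right for midline injuries. Fit a mixed model with group, time and their interaction, with mouse as a random effect. Report results with and without speed as a covariate, since most measures depend on it.

Always report how many mice couldn't cross, as omitting them flatters the worse group. Carry forward the measures that stay stable in shams and separate the injury severities, and use their variability to size your next study.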